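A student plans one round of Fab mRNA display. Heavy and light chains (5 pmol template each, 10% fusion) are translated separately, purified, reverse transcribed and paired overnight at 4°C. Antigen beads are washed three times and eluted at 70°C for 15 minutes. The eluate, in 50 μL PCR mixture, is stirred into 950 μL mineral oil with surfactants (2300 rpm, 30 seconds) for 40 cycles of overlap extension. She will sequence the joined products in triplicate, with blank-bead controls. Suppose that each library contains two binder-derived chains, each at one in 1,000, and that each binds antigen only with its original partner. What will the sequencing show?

Each library supplies 0.5 pmol of fusions, about 3 × 10¹¹ molecules. Random pairing produces each correct Fab at one in a million, or up to 300,000 copies. If roughly 0.01–0.1% of other Fabs survive washing, they contribute 30–300 million molecules, so each binder makes up at most roughly 0.1–1% of the eluate.

Could shared or merging droplets scramble the pairs? Droplets roughly 5–20 μm across would number 10⁷–10⁹, so some sharing is likely. However, a binder's droplet companions will almost always be unrelated background Fabs. Wrong joins are therefore scattered across many partners, while the correct join recurs. Even ten Fabs per droplet would leave about a tenth of its joins correct. Heat elution may separate chains lacking their interchain disulfide, but this likewise adds scattered joins, and a modest intact fraction is enough.

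The sequencing should show both original heavy–light pairs reproducibly enriched, roughly a hundredfold or more over their starting frequency and well above the two swapped combinations and blank-bead controls. Most reads will still be diverse background after one round.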